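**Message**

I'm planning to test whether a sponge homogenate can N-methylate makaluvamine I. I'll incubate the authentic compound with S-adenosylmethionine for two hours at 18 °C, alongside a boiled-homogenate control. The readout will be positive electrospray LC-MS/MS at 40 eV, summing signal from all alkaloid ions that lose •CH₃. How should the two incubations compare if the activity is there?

**Reply**

Your detector performs chemistry of its own after the incubation ends. A step powerful enough for one reaction often permits another, and the extra product can impersonate the wanted one. In crystallography, for instance, a kinase supplied to phosphorylate a peptide probably also modifies the attached linker, which can bind in its place and be misidentified.

Your impersonator comes from the substrate. Makaluvamine I has no methyl group, yet loses •CH₃ and CH₄ at 40 eV, apparently by rearranging its core. Expect signal in both tubes, even at time zero. You might mistake that for nonenzymatic methylation, or miss real conversion against the background.

Methyl loss cannot show that N-methylation occurred, so follow the precursors separately: m/z 188.0818 for substrate and 202.0975 for product. With activity, the latter should grow in the unboiled sample relative to the control. Confirm that its core fragments also shift by 14.0157 Da, then compare retention time and spectrum with N-methyl standards, such as makaluvamine A, before naming the site.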